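A health statistician would naturally assume that identical diagnostic definitions make heart attack mortality comparable between countries. Yet where deaths in the emergency department are billed as outpatient visits, they never enter inpatient records, and that country's hospitals look safer.

Similarly, a biologist spinning debris out of a detergent-free worm extract also removes membranes and their attached proteins. If more of a protein sediments in a mutant, it appears depleted although its total is undiminished. In both cases, the groups were filtered unequally before measurement.

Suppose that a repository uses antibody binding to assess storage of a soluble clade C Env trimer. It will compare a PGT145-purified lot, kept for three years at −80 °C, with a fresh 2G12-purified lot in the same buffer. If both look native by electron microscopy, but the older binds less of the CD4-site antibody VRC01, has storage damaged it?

Match the parts:

| | Hospitals | Worms | Trimer |
|---|---|---|---|
| Filter | Billing rule | Spin | Antibody column |
| Omitted | Early deaths | Membrane-bound protein | Uncaptured trimers |
| Tempting reading | Better care | Less protein | Storage damage |

The older lot may have bound less from its first day, so the repository risks setting a needlessly short shelf life. Although PGT145 grips the apex, its selection reaches distant epitopes, probably by favouring certain glycan patterns. In one clade C trimer it yields lower CD4-site and V3-glycan binding than 2G12 does, with no difference in native appearance.

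Missing deaths can be restored from other records, but the old flow-through is gone. Instead, divide a fresh harvest between PGT145 and 2G12, follow with the same size exclusion, and measure both beside the stored lot at matched capture levels. Suspect storage only if the old lot falls below the fresh PGT145 material.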